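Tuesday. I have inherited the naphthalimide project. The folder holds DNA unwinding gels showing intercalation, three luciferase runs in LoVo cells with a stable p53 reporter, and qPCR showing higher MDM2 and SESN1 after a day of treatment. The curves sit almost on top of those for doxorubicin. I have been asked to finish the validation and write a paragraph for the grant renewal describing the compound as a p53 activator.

First I need to repeat both measurements in matched cells with and without p53. Nothing in this folder tests whether p53 is necessary. If the compound evicts histones, it could lift luciferase and the transcripts together, and their agreement would give me false confidence. Resembling doxorubicin is little comfort, since that drug disturbs chromatin as well as breaking DNA.

I will use etoposide as my benchmark because it leaves nucleosomes alone. Its reporter signal should vanish in the knockout, whereas CBL0137 should still work. I must pool several knockout clones and blot them after treatment, as untreated cells have too little p53 to judge.

The knockout baseline could be hundreds of times lower, so I will check it against blanks and tabulate both treated over vehicle and treated minus vehicle, per cell, at narrowly spaced doses.

Lost induction earns the words "p53-dependent." Remaining induction sends me to histone fractionation and DNA damage markers. Labs have reported conflicting results here, so I need to see what LoVo does. For now, the renewal will say that reporter activity and target transcripts rose, with p53 dependence untested.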